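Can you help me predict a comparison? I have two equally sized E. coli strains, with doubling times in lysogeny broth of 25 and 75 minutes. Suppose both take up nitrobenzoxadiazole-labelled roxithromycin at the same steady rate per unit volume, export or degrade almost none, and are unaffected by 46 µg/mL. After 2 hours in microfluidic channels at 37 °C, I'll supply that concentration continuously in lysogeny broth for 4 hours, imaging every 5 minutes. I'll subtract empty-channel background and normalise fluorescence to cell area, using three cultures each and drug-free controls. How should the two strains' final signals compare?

Each cell sits in fresh broth, taking up probe while continuing to grow. Almost no probe leaves, but every new increment of volume dilutes what is already inside. Division then splits probe and volume together, so area normalisation does not undo the dilution.

To be negligible, this effect would need doubling times much longer than the exposure. Here, 240 minutes allows 9.6 doublings for the fast strain and 3.2 for the slow one, provided the channels sustain those rates, which continuous broth supply should.

With uptake k per unit volume and growth rate μ equal to ln 2 divided by doubling time, concentration follows dC/dt = k − μC, giving C = (k/μ)(1 − exp(−μt)). The fast strain levels off at about 36 minutes' worth of uptake, nearly reaching this within two hours. The slow strain approaches 108 minutes' worth and reaches about 96 by the end. Equal cell sizes make the conversion to fluorescence per area comparable.

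The slow strain should therefore finish roughly 2.7 times as bright, approaching threefold with longer exposure, despite identical uptake. To compare uptake itself, use the initial slopes, which should match, or calculate dC/dt + μC using each cell's measured elongation rate.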